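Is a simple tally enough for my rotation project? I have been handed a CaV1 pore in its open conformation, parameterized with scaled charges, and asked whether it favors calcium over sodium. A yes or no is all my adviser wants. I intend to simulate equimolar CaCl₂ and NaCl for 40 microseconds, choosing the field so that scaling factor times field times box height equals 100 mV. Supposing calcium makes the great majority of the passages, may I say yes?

You may. With equal concentrations on offer, a lopsided tally in calcium's favor means just what it appears to mean.

The time to distrust such a tally is when the pore has been driven hard to save computing time. Double your voltage and this same model lets the two species through in similar numbers, which would tempt you into a false no. At the 100 mV you have chosen, calcium still wins by a factor of some tens, and your field calculation already allows for charge scaling.

Had your adviser asked how selective the channel is in a living cell, this run would not supply the number. For a yes or no about the model, that magnitude is beside the point. Nor should you worry if sodium gets through only three or four times, because a wide interval on the ratio can still lie far above one.

Count full passages from one bath to the other, give the totals along with the voltage, and answer yes if calcium dominates.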